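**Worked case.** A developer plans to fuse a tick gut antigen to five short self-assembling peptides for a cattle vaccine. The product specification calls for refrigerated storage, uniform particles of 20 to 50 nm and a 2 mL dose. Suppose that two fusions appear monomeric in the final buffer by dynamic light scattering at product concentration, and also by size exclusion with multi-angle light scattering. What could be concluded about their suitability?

A single physical property is about to eliminate candidates that no animal has received. Such a gate misleads when the property merely stands in for the real goal and some candidates reach that goal without it. Were antibody response the only goal, this would matter: an apparently monomeric peptide fusion can be substantially more immunogenic than unfused antigen, for reasons still unsettled.

This specification, though, makes particle size part of the goal itself. A preparation consisting mostly of monomers in the vial fails it, whatever titer it might induce. Two methods agree, and the conditions are those of the product.

The two fusions are therefore unsuitable as formulated. Drop them, and advance whichever of the others form uniform particles within the specified range.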